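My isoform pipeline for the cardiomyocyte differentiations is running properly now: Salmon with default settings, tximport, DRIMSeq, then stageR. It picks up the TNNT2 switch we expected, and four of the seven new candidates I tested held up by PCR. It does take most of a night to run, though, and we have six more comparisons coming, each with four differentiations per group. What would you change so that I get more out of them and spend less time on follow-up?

Four confirmations out of seven is respectable, but I would replace DRIMSeq with edgeR's diffSplice. DRIMSeq is probably your slow step and can let through too many false positives, and bench time costs you more than an overnight run.

Rerun Salmon with --gcBias, --seqBias and --numGibbsSamples 30, ideally against an index with genome decoys. The bias corrections improve the estimates, and the Gibbs samples show which transcripts the reads cannot reliably distinguish. This adds some time, but each sample only needs quantifying once for all six comparisons. Keep the annotation fixed, import with catchSalmon and divide each transcript's counts by its overdispersion to correct for that ambiguity.

In edgeR 4.6 or later, follow with filterByExpr, normLibSizes, glmQLFit and diffSplice, which usually takes minutes and still feeds into stageR. satuRn is also fast, but detects little with four per group and should get undivided counts. The gain from diffSplice may not hold everywhere, so try it on your finished comparison first. If you lose confirmed hits, keep DRIMSeq, which division barely helps, and give it several cores through BPPARAM. For that route, import with countsFromAbundance set to "dtuScaledTPM" or "scaledTPM", and filter to transcripts with at least ten counts and 10% usage in four samples, and genes with at least ten counts in all eight. Where the groups come from the same differentiation runs, include run in the design, since that pairing can gain considerable power.

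For follow-up, favour switches with a usage change of at least 0.1 to 0.15, the same direction across all four differentiations, and low uncertainty in the Gibbs samples. Then look for supporting junction reads in a sashimi plot before ordering primers. That needs a genome alignment, but it weeds out weak candidates cheaply. IsoformSwitchAnalyzeR can help you choose those likely to alter a domain or trigger nonsense-mediated decay. Also check maturity markers such as the TNNI3 to TNNI1 ratio, because uneven maturation can produce real switches unrelated to your question.

Before launching the six, see whether these rules keep TNNT2 and your four successes while demoting the three failures. Where possible, put PCR primers in shared flanking exons so that one reaction shows both isoforms.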